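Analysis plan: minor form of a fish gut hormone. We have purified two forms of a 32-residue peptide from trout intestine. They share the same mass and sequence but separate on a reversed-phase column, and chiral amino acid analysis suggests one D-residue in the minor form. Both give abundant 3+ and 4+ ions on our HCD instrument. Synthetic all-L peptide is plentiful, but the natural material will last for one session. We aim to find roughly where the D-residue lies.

We will first compare precursor charges using a synthetic central epimer, since evidence from other sequences is thin. Lower charge is attractive for its less mobile protons, but 3+ can fragment completely and hide a site that 4+ reveals.

At the charge that locates the known site, we will divide each fragment intensity by the matched total and subtract the all-L values. The strongest significant gain among doubly charged y ions, y(n), suggests residue 32 − n or the one before, reported within a three-residue window. A flat profile will leave epimerisation unresolved, especially near the termini.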